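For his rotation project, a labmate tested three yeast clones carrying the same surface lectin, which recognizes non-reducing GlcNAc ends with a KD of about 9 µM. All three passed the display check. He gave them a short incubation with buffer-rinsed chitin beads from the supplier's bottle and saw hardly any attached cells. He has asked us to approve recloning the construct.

Recloning now could discard a working construct over a false negative. Untreated beads apparently expose too few chain ends for several lectins to hold a cell at once, however good the display. He should first digest some beads partially with mixed endo- and exochitinases to create ends, trying several durations and keeping the beads intact. After washing out the released sugars, he should test displaying and non-displaying yeast on both digested and untreated beads. Attachment confined to displaying cells on digested beads would show that the bead surface was the obstacle.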